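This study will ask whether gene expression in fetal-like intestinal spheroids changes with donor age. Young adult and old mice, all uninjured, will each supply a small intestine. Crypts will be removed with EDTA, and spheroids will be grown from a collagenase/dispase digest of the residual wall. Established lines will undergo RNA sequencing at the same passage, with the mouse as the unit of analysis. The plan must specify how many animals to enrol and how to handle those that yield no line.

Sample size will assume attachment before embedding. Mixing digests directly into Matrigel would lose around two thirds of donors, reducing power and creating gaps that could be misread as an age effect.

Each washed digest will therefore be spread in 250 µL liquid EGF/Noggin/R-spondin (ENR) medium over 150–200 µL set Matrigel in 24-well plates. After one hour at 37°C, the liquid will be removed and attached cells covered with 100–150 µL Matrigel. Once it sets, cultures will receive ENR with 10 µM Y-27632 for 48 hours, then basal medium. Passages will use domes.

We expect most or all donors to yield lines. Because that expectation comes from one laboratory and may not hold at every age, a pilot will split digests from both groups between this format and domes. Enrolment will equal the lines required divided by the pilot success fraction with attachment.

Any failure will be reported by group and will prompt a check of the attachment step before animals are added. Only lines that grow without mesenchyme or added growth factors will be sequenced.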